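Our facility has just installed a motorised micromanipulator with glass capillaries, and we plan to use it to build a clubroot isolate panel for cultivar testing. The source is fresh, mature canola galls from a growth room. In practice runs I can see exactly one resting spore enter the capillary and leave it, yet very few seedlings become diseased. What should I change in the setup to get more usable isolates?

Fit a wider capillary and collect whole infected cells. Precise delivery cannot make one spore infect reliably. The thousands within one cell generally succeed, and the isolate is usually almost uniform, however you pick the cell.

Save some gall for parental DNA. Free the cells from chopped tissue with 1% cellulase and 0.5% pectolyase in protoplast buffer, shaking gently for 90 minutes at room temperature in the dark. Aspirate only well-defined, unbroken cells lacking internal walls. Washing matters because carried-over spores can add genotypes, so change water drops until none are visible. Gently vortex each cell with small beads in 100 µL of water for about 12 minutes, then grow it for five weeks on three six-day-old susceptible seedlings.

A clean pick does not prove purity. Screen each isolate at markers mixed in the parent, and sequence both to at least 40×, requiring depth of 10 and minor-allele frequency of 5% or more. Admit isolates whose mixed calls make up about 1% or less of called SNPs, including several from each gall.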